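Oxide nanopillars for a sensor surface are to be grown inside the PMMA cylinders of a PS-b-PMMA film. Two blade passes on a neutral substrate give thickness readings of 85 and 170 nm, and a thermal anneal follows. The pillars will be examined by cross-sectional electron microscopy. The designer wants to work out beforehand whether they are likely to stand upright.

The final image reflects a race. Forming domains requires only local chain rearrangement, while mixing coats requires longer travel. Diffusion time scales as distance squared divided by diffusivity, so domains should appear first. They then hinder diffusion, preserving their initial orientation.

It follows that ordering starts in two 85 nm layers, which a uniform 170 nm model misses. Therefore, anneal and image an 85 nm film. If it orders vertically, predict that the stacked cylinders will meet and fuse upright. This sequence is inferred, so check sections against a single 170 nm coat.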